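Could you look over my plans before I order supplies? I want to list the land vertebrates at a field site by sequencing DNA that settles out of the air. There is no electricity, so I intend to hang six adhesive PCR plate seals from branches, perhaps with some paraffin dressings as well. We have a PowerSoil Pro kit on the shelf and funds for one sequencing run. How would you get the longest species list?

I would change both the collector and the kit. Order dry sterile cotton gauze and DNeasy Blood & Tissue. Sticky surfaces help only if their catch extracts and amplifies cleanly. Seals tend to give multiple off-target bands that resist troubleshooting, and paraffin gauze may yield half as many taxa. Cotton can lose its advantage with another kit, so leave the PowerSoil on the shelf.

1. Mount 7.5 cm squares on decontaminated steel rings, open to falling and windblown dust. Hang more than twelve for two days, then freeze them at −20°C.
2. Lyse each whole for one hour without bead beating. Elute twice with 50 µL, waiting five minutes before the first spin.
3. Amplify with mammal primers plus a human blocker, and separately with general vertebrate primers. Start at 40 cycles, confirm clean bands and pool triplicates.
4. Plot cumulative wild taxa against collectors, and add collectors while the curve climbs.

The evidence is limited, and size and mounting may explain some of cotton's lead. You can check locally by hanging equal-sized collectors side by side.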